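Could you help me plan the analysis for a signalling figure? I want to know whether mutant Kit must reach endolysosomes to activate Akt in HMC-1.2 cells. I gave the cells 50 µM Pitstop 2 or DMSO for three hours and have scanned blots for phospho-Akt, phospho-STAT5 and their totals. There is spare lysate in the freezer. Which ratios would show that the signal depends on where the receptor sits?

Constitutively active Kit tends to be degraded when only clathrin uptake is blocked, apparently because it is diverted through a filipin-sensitive route. After three hours, weaker Akt phosphorylation could simply reflect less receptor.

Start by blotting your spare lysate for mature Kit, at about 160 kDa. Then repeat the experiment with vehicle, 50 µM Pitstop 2, 1 µg/mL filipin, and both drugs added together, for three hours at 37 °C.

Before interpreting signalling, require two things of the combination. Kit must stain at the plasma membrane, and mature Kit divided by a p85 loading control must remain near the vehicle value. Laboratories have had mixed results, and rescue rests on one mouse line, so your human cells need this check.

If they pass, divide each phosphoprotein by its total and compare the combination with vehicle. Use filipin alone to reveal effects of cholesterol disruption. Akt phosphorylation should fall if it needs endolysosomal Kit, while STAT5, activated from the endoplasmic reflector's counterpart pool of immature Kit in the endoplasmic reticulum, should be spared. That pattern remains a prediction for you to test.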